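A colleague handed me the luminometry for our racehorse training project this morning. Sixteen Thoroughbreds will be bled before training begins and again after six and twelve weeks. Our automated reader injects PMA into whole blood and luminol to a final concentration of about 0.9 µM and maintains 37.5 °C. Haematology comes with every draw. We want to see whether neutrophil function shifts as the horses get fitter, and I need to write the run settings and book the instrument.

The setting I most need to get right is how long the reader continues after injection. Thirty minutes is tempting, since blood from deer, bears and pigs reaches its maximum in 10–15 minutes. Horse blood at this dose and temperature takes more like 50–60. A short run would leave me with rising limbs only, and I could not tell whether training had changed the height of the burst or just its pace.

I will book two-hour slots and collect a point every 5 minutes for no less than 90 minutes. I should treat the expected peak as a starting guess, because it is poorly established for healthy athletes. Before the baseline visit, I will run three horses and look for a definite downturn, adding time if it is missing. Any change in dose or temperature means checking again.

Samples must go in within half an hour of collection, alongside buffer controls. Afterwards I will divide by each draw's neutrophil count and model the full curves, with a random intercept for horse and autoregressive errors within each run.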